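A psychologist might assume that remembered dot positions drift toward four points, one per quadrant of a picture. A four-point model will supply four locations, but can misplace them by merging neighbouring regions of attraction. Whatever a model is forbidden to adjust, it makes up for in its other estimates.

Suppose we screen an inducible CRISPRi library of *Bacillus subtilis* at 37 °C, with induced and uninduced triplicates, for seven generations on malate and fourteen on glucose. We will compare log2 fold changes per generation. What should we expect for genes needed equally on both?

Here the preset quantity is a proportion: twice the growth must give twice the depletion. Any departure lands in the estimated medium effect, as the wrong count lands in the locations. A guide levelling off at −6 would score −0.86 on malate and −0.43 on glucose, a false malate requirement. Delayed knockdown would bias it the opposite way.

Dividing by generations can therefore create hits. Plot long-screen against short-screen fold changes, and divide only if the trend is straight with slope two. Otherwise, estimate each strain's doublings as n = m + log2((x + 0.5)/b), where m is culture generations, and x and b are induced and mean uninduced counts per million. Align these across all induced samples by cyclic LOESS, assuming most guides behave alike in both media. Rebuild counts from the aligned values, n*, as b × 2^(n* − m), restore the read totals, and then test the medium-by-induction interaction.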